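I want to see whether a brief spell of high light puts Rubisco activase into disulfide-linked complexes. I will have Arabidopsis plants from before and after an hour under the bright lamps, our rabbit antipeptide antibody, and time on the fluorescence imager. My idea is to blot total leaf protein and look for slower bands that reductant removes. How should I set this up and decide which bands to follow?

My rule about slower bands will mislead me near 50 kDa. Leaving out reductant strengthens signal at the Rubisco large subunit (RbcL) on this kind of blot, probably because antibody binds it nonspecifically. I could spend months chasing a complex that is not there.

I will extract each sample without reductant and make two aliquots, one at 2.1 M 2-mercaptoethanol and one with matching water. I will keep gaps between their lanes and image total protein so that I can lay the antibody channel over it. Anything on RbcL goes down provisionally as background, even if it appears only in the unreduced lane.

If that band seems worth more work, an unrelated rabbit primary with my usual secondary is a quick check, though a blank would not clear it. What decides the matter is unreduced knockout extract, after the same light treatment and with equal RbcL. Unchanged signal would be off-target, and partial loss could mean a mixture.

I will follow that band only if the knockout lacks it and I can independently show that it contains activase.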